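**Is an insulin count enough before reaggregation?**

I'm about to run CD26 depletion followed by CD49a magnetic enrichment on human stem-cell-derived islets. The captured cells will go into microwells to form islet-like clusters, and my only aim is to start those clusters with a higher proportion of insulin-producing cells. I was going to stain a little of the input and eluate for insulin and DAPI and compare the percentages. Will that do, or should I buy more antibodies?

That will do. The time to add an antibody is when you intend to lyse the fraction and attribute its RNA or protein to β cells. With one embryonic line and protocol, this sort is known to bring along δ cells, which can amount to a sixth or so of the eluate. Not every lab sees the same thing, so people doing bulk assays should check their own cells with insulin and somatostatin.

You are only making islet-like clusters with more insulin-producing cells in them. δ cells are normal residents of islets, so their presence is consistent with that goal, and you have no pooled measurement to assign to the wrong cell type. They cannot inflate your percentage either. Being insulin-negative, they count toward the DAPI total and stay out of the positive tally, exactly as they should.

Count insulin-positive cells as a share of all nuclei in both samples. If the eluate shows the enrichment you want, seed your microwells.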